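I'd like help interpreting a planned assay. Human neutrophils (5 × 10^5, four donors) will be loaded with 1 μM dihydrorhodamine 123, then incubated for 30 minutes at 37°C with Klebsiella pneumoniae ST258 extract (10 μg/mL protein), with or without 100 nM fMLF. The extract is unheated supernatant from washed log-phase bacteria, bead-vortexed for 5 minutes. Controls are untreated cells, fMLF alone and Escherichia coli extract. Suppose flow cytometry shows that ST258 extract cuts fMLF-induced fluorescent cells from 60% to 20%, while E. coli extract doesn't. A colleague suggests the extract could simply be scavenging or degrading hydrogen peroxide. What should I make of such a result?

I picture a neutrophil meeting fMLF. Within a minute or so it makes peroxide, which oxidises the probe inside the cell with help from peroxidase. Bacterial catalase stays outside, so it must drain escaping peroxide very quickly to compete.

Unheated extract probably does contain active catalase, but how much? At roughly 10 to 100 units per milligram, 10 μg/mL supplies 0.1 to 1 unit per mL. That clears peroxide over several minutes to an hour, whereas the cell uses it locally within seconds. Deliberate quenching usually takes hundreds of units per mL or more. Sacrificial scavengers are scarce at this dilution too, and E. coli extract brings similar defences without lowering the signal.

I also wonder whether bacterial formyl peptides desensitise the receptor. However, extract and fMLF arrive together, leaving no advance exposure, and E. coli supplies such peptides as well.

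I would read the result as ST258 extract suppressing the fMLF-induced oxidative response, with peroxide scavenging an unlikely explanation. The fall from 60% to 20% counts cells above a threshold, so I would also report fluorescence intensity in live cells. It doesn't identify the component or its target, and superoxide-dependent cytochrome c reduction would help localise the effect to the oxidase.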